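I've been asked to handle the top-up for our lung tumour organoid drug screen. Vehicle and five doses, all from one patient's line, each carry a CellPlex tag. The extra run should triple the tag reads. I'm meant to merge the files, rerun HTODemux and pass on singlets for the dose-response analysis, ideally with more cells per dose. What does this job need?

Merging could cost me cells. In CellPlex lung tumour material, HTODemux and GMM-Demux increasingly miscall singlets as doublets beyond an optimal depth, which would make sense if background starts counting as another tag. Still, the top-up might help a noisy library.

I'll run HTODemux and demux_tags on fixed barcodes at 1%, 10%, 50% and 100% of merged reads, skipping the riskier hashedDrops and hashSolo. Genotypes can't help with one patient. If only HTODemux's doublets keep climbing, and demux_tags shows neither implausibly few doublets nor excess unassigned cells, I'll deliver the demux_tags calls.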